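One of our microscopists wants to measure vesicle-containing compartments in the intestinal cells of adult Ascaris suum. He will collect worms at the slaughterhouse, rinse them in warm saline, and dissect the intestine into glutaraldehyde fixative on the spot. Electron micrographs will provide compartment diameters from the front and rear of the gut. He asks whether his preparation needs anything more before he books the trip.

The saline rinse is sufficient for this purpose. Work on Ascaris vesicles calls for more when living adults are cultured and their medium is harvested. In that setting, mycoplasma escape routine sterility checks and are purified along with the vesicles, so the cultures need ciprofloxacin and each day's medium needs a specific test.

Here the tissue goes into fixative at the collection site. There is no culture period in which mycoplasma could multiply and no vesicle harvest for them to contaminate. The structures will be measured where they lie, inside the worm's cells. Hours of antibiotic washing would only postpone fixation, and there would be no spent medium to assay.

His attention is better spent on ordinary microscopy practice. He should rinse off the host's gut contents, cut pieces small enough for the fixative to penetrate, and sample the same positions in each animal. He should also record which worm each section comes from, so that the two regions can be compared within individuals. The preparation is approved as written, and he can book the trip.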